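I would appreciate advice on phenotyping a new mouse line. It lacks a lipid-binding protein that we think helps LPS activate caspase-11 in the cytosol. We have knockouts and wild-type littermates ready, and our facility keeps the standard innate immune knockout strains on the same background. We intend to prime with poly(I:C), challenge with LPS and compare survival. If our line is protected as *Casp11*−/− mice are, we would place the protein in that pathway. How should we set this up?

Most people would begin near 10 mg/kg LPS, where wild types die and most *Casp11*−/− mice live. However, lethality there can still require TLR4, even after poly(I:C). If your protein actually serves TLR4 signaling, your line could resemble the caspase-11 knockout and be assigned to the wrong pathway.

First, fix the injections. Use intraperitoneal poly(I:C) at 10 mg/kg and, after seven hours, intraperitoneal ultrapure *E. coli* O111:B4 LPS in PBS. Do not substitute Opti-MEM, whose insulin makes tiny LPS doses lethal through hypoglycemia involving TLR4 and complement.

Second, and most importantly, find the lowest challenge that dependably brings primed *Tlr4*−/− mice to humane endpoints. Try doses on either side of 25 mg/kg, with wild-type and *Casp11*−/− controls. Support for that threshold is thin, and it may move with colony and lot. The *Casp11*−/− animals must retain a benefit, but do not reduce the dose to enlarge it. If you cannot get both results, survival will not place your protein.

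Third, observe for longer than 48 hours. Animals lacking TLR4 can take about twice as long as wild types to succumb, so an early finish confuses postponement with rescue.

Fourth, prepare for modest protection. Expect to lose around three quarters of the caspase-11 knockouts. A line defective only in that pathway should do no better than those controls run concurrently. You need about 25–30 animals per group for 80% power to detect 25% survival against zero, so use the pilot times to size a log-rank analysis, and measure body temperature as well.

Fifth, cross your line onto *Tlr4*−/− and compare double knockouts with littermates lacking only TLR4. The receptor still speeds death at high doses, so protection in its absence is the decisive check. You will then need biochemical assays to tell whether the protein acts on caspase-11 activation or downstream, for example on gasdermin D.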